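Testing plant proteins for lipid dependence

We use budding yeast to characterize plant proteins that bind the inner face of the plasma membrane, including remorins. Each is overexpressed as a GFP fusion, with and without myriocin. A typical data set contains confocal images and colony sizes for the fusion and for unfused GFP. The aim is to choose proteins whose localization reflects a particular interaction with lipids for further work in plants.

The customary comparison with unfused GFP overstates specificity, because that control never travels to a membrane. Blocking sphingolipid synthesis can displace even inert membrane-anchored GFP and make it harmful, so an unremarkable plant protein could look like a hit.

1. Prepare two reference constructs, ending GFP with the last nine residues of either Ras2 or Ste18. Both target the plasma membrane, but their routes may differ.
2. Use the candidate's vector and promoter, and verify similar abundance, since unequal loads confuse the comparison.
3. Confirm peripheral fluorescence and healthy growth without drug, to establish that the references are targeted and harmless.
4. Treat all constructs at a dose that unfused GFP cells tolerate. Begin below 1 µM myriocin, which can already have strong effects.
5. Record puncta around six hours after induction and treated-to-untreated growth ratios around day three. Keep them apart, because mislocalization may cost little growth.
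6. Prioritize candidates that respond more than the anchored references. A shared response gives no evidence of lipid recognition.

This behavior is known from overexpressing yeast. Check it in plant cells with a suitably targeted inert control.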